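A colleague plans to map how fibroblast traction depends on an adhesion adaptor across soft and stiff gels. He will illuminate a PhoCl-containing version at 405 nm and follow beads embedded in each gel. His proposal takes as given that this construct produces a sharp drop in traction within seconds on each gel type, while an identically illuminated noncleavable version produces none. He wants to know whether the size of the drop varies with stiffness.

The concern with PhoCl in a load-bearing protein is a false negative. Placed after residue 447 of talin-1, it fails to collapse fibroblasts despite long, intense illumination, so someone could dismiss a linkage that the cell needs. That is the circumstance in which I would recommend AsLOV2(V416L)-Zdk2.

This construct, however, gives a prompt and obvious response. The noncleavable version receives the same light without responding, which ties the effect to cleavage. PhoCl is therefore revealing the adaptor's role, and rebuilding the protein as two chains is unnecessary.

The remaining work is ordinary traction microscopy. He should record a baseline for each cell, hold exposure and imaging times constant, and choose cells with similar expression. After removing the cells, he should image the relaxed beads as a reference and calculate traction using each gel's stiffness. He can then report both absolute and fractional drops across independent preparations, with the noncleavable control alongside at every stiffness.

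I recommend going ahead with the existing PhoCl construct.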